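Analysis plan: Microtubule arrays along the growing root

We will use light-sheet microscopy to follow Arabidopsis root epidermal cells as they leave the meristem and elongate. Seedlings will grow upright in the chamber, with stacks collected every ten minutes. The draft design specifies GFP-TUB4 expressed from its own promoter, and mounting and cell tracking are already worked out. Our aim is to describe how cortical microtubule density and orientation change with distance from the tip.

**Reporter.** We will amend the design to use TUB4 carrying T166A. The wild-type fusion stays cytosolic in roots, and no optical sectioning can recover filaments that are unlabelled. Alanine at position 166 strongly promotes incorporation, whereas extra screening offers little and 35S expression impairs seedlings. The construct will comprise about 1.5 kb of native promoter, N-terminal GFP and full-length TUB4, with residues numbered from tubulin's starting methionine.

**Eligibility.** About ten independent lines will be assessed in the root epidermis, alongside a wild-type fusion. A line qualifies if it shows clear filaments, low background and peaks that coincide with tubulin immunostaining. Because evidence for normal growth is qualitative, it must also match untransformed plants in elongation, skewing and cell-file twisting.

**Outcomes.** Density will equal filament crossings divided by transect length. Orientation will be measured relative to the root axis. Both will be plotted against distance from the tip.

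**Limits.** Apparently empty cells will be checked by antibody staining. We will make no claims about catastrophe, shrinkage or phosphoregulation without an independent marker.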